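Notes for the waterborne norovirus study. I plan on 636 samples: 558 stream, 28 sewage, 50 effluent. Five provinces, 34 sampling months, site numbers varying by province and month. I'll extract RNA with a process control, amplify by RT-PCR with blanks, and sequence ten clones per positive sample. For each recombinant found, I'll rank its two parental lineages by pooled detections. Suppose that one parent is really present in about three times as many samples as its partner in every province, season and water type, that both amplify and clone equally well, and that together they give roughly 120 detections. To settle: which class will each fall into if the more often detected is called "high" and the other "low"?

Consider what a virion of either parent goes through. It drifts, sits in your bottle and is lysed, without replicating or recombining along the way. Some RNA decays during waits and transfers, but similar particles should suffer similar losses, and you have stipulated equal amplification and cloning.

Uneven sampling could favour a lineage concentrated where you collected most. That requires the parents' relative prevalence to vary, though, and yours is three to one in every province, season and water type. Any weighting of those groups returns the same expected ratio.

The amplified molecule also competes for one of ten clone picks. At a 20% share it is found about 89% of the time, and at 5% about 40%. To reverse your ranking, the commoner parent would have to be detected less than a third as readily when present, and nothing here suggests such consistently lower concentrations.

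You should expect about 90 detections against 30, with a rough sampling error of five on that split, far from a tie at 60. The more prevalent parent will be classed as "high" and its partner as "low".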